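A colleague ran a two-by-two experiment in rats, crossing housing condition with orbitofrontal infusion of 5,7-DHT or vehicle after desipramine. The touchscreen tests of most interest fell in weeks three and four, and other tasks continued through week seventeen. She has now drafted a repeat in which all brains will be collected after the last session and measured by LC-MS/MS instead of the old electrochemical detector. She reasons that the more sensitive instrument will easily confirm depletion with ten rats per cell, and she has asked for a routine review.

The collection date needs changing more than the detector does. By week seventeen, she should expect orbitofrontal serotonin near 100% of sham, even if about four fifths was missing at week three. A cortical infusion leaves most raphe cell bodies alive, and serotonin returns, probably as their axons regrow. Neither better sensitivity nor more rats can reveal a deficit that has gone.

I recommend five revisions.

1. Put every task on a calendar counted from surgery. Keep the main touchscreen tests early, and note that null results on later tasks could reflect recovery.

2. Add lesioned and sham rats solely for chemistry, with identical infusions and both housing conditions. Collect them at week three, as the main tests begin. Any claim of continuing depletion needs another collection at the relevant time.

3. Base the power calculation on these animals. For 80% power at a two-sided alpha of 0.05, each group needs about 16 × (SD/difference)² + 1 rats. Assuming an SD of 35 percentage points and an 80-point deficit, this rounds up to five. She should substitute her own SD and add spares.

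4. Measure noradrenaline and dopamine too, sample neighboring cortex, and compare raw concentrations with shams. Medial prefrontal tissue is an unsafe internal reference because its serotonin can rise after an orbitofrontal lesion.

5. Report the week-seventeen values as a description of recovery, and retain rats whose levels are normal. The added cohort validates the procedure, although it cannot certify each tested animal.

The expected timing rests on small groups of males of one strain, and a modest lasting deficit remains possible. A pilot with early and late collections would show whether it holds for her dose and housing conditions.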